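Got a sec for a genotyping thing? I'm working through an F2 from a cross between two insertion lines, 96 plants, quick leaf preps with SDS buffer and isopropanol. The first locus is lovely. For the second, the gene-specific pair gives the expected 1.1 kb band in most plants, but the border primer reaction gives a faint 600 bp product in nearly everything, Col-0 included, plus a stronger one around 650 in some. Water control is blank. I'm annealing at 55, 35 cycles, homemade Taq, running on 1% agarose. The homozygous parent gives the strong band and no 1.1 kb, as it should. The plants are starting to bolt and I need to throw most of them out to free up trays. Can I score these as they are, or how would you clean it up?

You can score them provisionally, which is enough to free up trays. The faint 600 bp band is almost certainly mispriming, since Col-0 has it and the water doesn't. The strong 650 should be your insertion, provided it matches the homozygous parent.

Call plants with the strong 650 and no 1.1 kb homozygous, those with both heterozygous, and those with only the 1.1 kb and faint band wild type. Repeat any with neither real band. A weak prep can make a heterozygote look homozygous, so check that the same DNA amplified well at the first locus.

Discard on the first locus now, then keep the candidates and ambiguous plants. If the loci are unlinked, expect about six double homozygotes. Also keep a few that are homozygous at one locus and heterozygous at the other, in case the double is sterile or missing, plus any sibling controls you need.

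Retest the keepers from fresh leaves alongside Col-0 and the parent, annealing at 60 with 30 to 32 cycles, and run them well down a 2% gel. Set up on ice and load a preheated block, since homemade Taq has no hot start. If the background persists, try a 58 to 65 gradient, then another border primer. Cutting back the main bolts will keep things manageable meanwhile.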